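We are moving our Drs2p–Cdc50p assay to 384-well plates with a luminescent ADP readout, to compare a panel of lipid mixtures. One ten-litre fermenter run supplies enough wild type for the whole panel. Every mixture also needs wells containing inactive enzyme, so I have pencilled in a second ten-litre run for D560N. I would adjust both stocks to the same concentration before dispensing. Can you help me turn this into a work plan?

Change the construct before committing the fermenter. D560N strongly reduces expression of both subunits, so ten litres is likely to leave you well short. It also makes a poor reference, because contaminants attached to the complex dwindle along with it, and your reader detects ADP from any source.

1. Make E342Q your main control. This actuator-domain mutation stops dephosphorylation, but the protein keeps Cdc50p and is recovered as well as wild type. It should still form a phosphoenzyme, so save D560N for work where that is unacceptable.

2. Grow flasks of the mutants and wild type in parallel. Load the same total membrane protein per lane and probe for both subunits. A shortage at this stage cannot be repaired on the column.

3. Purify on a small scale. Load eluates by the culture volume they represent, next to several dilutions of wild type. Equalising Drs2p across lanes would conceal the loss.

4. Divide each mutant's yield per litre by the wild type's to get r, and budget 10/r litres. Drop any mutant for which that is unrealistic. The evidence on D560N is only qualitative, so your pilot has to supply the number.

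5. Test every stock with and without phosphatidylinositol-4-phosphate, with phosphatidylserine present throughout. Count the difference as flippase activity. The remainder can come from a contaminant even when the gel looks clean.

6. Compare that remainder per volume of identically prepared eluate, before adjusting concentrations. Bringing a scarce mutant up to wild-type concentration also concentrates contaminants that purify independently, and could raise its background by about 1/r.

7. Confirm separately that the mutant fails to restore growth of a drs2 deletion strain in the cold.

Start the large run once your control has wild-type amounts of both subunits, a comparable background and no lipid-stimulated signal.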